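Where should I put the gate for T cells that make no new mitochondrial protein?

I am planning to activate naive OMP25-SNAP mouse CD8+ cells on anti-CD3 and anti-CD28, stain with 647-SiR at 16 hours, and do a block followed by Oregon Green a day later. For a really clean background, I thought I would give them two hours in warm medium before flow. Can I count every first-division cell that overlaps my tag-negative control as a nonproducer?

A warm rest is the usual way to release unbound dye, but here it also removes real signal. Essentially every live first-division cell starts out green. Autophagy then sends labeled protein to lysosomes, and after two hours the SiR-low cells have lost their new label. Your gate would call those cells nonproducers even though they made the protein.

After the 30-minute pulse with 5 µM Oregon Green, wash and acquire right away. Final washes at 4°C and an ice bucket are sensible precautions. Add a freshly blocked control beside your tag-negative one, and make sure the sample is well above both. Tackle poor separation first with further washes or a lower dye concentration.

To see the turnover, rewarm portions with 20 nM bafilomycin A or vehicle for 30 and 60 minutes. Subtract time-matched tag-negative medians and divide by the time-zero signal in each SiR gate. Expect the drug to slow the decline without abolishing it.

How much a shorter, 30-minute rest would skew your subsets is uncertain, so draw your gate on the unrested sample.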